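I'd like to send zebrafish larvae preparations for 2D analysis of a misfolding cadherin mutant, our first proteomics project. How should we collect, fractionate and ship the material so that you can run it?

I can't receive or run samples, so you'll need a proteomics facility that offers 2D gels. Agree on buffers with them first, but I'd propose this:

1. Collect four independent clutches, with about 100 to 200 mutants and as many wild-type siblings from each, at the earliest stage you can distinguish them. Pilot one spare pool to check yield.

2. Euthanise, then deyolk by pipetting in cold calcium-free Ringer's, since yolk proteins swamp the gel. Avoid pronase for dechorionation because it can digest cadherins. Rinse, drain and snap freeze.

3. Homogenise on ice in about 0.5 mL of 250 mM sucrose and 10 mM HEPES, pH 7.4, with protease inhibitors. Include 20 mM N-ethylmaleimide if disulfide-linked aggregates matter, and tell the facility.

4. Clear at 1,000 g for ten minutes, then spin at 100,000 g for an hour at 4 °C. Keep the cytosol and membrane pellet. Leave Triton out of any washes, since it may make membrane-anchored aggregates harder to dissolve.

5. Blot every fraction for the cadherin, including the first pellet, where large aggregates can end up.

6. Ship frozen fractions overnight on plenty of dry ice early in the week, with a sample list and buffer recipes. Aim for 50 µg per sample for DIGE and 300 to 500 µg pooled for spot picking.

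The facility can dissolve the pellets directly in 7 M urea, 2 M thiourea, 2% CHAPS, 1% ASB-14 and 75 mM DTT, removing the DTT before any DIGE labelling. Ask them to save any residue for blotting. If you lack an ultracentrifuge, ask about sending frozen deyolked larvae instead.

Cadherins are large membrane glycoproteins and focus poorly, so 2D gels are more likely to show the chaperone response than the mutant itself. Follow the cadherin by Western blot, using Endo H sensitivity to test for ER retention. If you mainly want to know which proteins change, choose label-free LC-MS/MS, which needs fewer larvae and covers membrane proteins better.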